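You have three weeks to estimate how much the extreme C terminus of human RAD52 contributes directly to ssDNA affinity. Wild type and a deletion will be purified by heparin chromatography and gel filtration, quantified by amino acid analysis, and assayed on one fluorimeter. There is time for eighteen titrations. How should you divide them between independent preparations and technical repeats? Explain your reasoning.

Model answer: Deleting residues can change dye binding or absorbance and distort concentrations, but amino acid analysis avoids this. The harder issue is what each replicate samples. When a mutation consistently changes the makeup of a mixture, every repeat inherits that change, and replication narrows the error bars around a confounded estimate.

RAD52 may be such a mixture, containing open rings and closed rings with roughly a tenth of their affinity. The deletion can raise the closed fraction without any sign of it by SDS-PAGE, intact mass or circular dichroism. Several preparations could thus agree on a binding defect, and the tail would be given a direct contribution that really belongs to ring opening.

Three preparations per protein, each titrated three times, is a reasonable division once ring form is controlled. Laboratories do not all obtain both forms, so reserve time to check all six preparations. Run high-resolution cation exchange at pH 7.0 over 0.2–0.6 M NaCl, and verify by electron microscopy that any earlier peak contains open rings. Only where both forms occur, fit two Gaussians and calculate the open fraction from their heights and widths as A₁σ₁/(A₁σ₁ + A₂σ₂). Report that as a phenotype of its own. Spend the eighteen titrations on matching pools, ideally open ones, treating the preparation as the unit of replication.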